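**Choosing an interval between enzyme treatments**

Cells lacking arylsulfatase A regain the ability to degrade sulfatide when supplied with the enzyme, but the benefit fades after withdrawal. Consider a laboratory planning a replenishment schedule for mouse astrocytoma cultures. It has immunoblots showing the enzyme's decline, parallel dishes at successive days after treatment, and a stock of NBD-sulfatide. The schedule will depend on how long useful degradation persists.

Waning activity is easily missed with albumin loading and cell-only extraction, making the chosen interval needlessly short. Being anionic, sulfatide can instead be introduced with a DNA transfection reagent. Each 35 mm dish receives 5 nmol of probe dissolved in 1.5 µL methanol and premixed with 1.5 µL FuGENE HD. Uptake roughly triples or quadruples, a provisional estimate worth checking locally against albumin. After 6 hours of loading, a wash and an 18-hour chase, extract and chromatograph the medium, since most fluorescent products are released. Schedule replenishment before their output falls below the required level.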